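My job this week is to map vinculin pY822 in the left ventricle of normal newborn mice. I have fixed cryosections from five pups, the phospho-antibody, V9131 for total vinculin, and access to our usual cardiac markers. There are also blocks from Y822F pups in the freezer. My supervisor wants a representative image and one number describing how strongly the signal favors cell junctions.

My instinct is to trust only signal that overlaps V9131, but that would lose most of it. At this age, pY822 is mainly in cytoplasmic puncta that V9131 misses, possibly through a conformational change, though that is unproven. I will outline myocytes with alpha-actinin, mark junctions with N-cadherin, and capture whole cells in single confocal planes. The puncta should vanish in Y822F sections, which will test specificity and set my threshold. My number will be mean junctional pY822 divided by mean cytoplasmic pY822, both background-subtracted, with no vinculin mask involved.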